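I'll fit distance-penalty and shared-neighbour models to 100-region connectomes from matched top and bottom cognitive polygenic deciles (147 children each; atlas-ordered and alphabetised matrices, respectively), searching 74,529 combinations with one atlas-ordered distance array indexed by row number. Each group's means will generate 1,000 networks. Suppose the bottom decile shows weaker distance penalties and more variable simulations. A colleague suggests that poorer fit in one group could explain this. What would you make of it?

The children's wiring is fixed at scanning, so the useful journey to follow is that of one connection through the analysis. A short fibre bundle joining neighbouring regions enters a matrix as a row and a column. In the top decile, those numbers retrieve its true length. In the bottom decile, alphabetising has moved its endpoints, so the same lookup returns the distance between two other regions. Because real connections are disproportionately short, the substitute will usually be longer. By the time it is measured, a local connection has become an apparently long-range one.

Degree, clustering and betweenness distributions survive relabelling, but the edge-length distribution does not. The search will therefore favour a distance penalty nearer zero, and the shared-neighbour parameter may shift to compensate. With weaker spatial constraints, more edges are plausible at each step, so the 1,000 simulations can diverge more. The mismatch could escape notice only if alphabetising nearly preserved the distances. Hemisphere or network prefixes may preserve some structure, but are unlikely to preserve enough, and the error affects all 147 children in just one group.

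The colleague's suggestion is reasonable, since poorly fitting models can give unstable estimates. Here, however, poorer fit would probably be another symptom of the mismatch. Equal fit would offer little reassurance, because a weak penalty can reproduce the falsely long edges quite well. Searching 74,529 combinations only fits the wrong geometry more precisely.

The likeliest reading is that both findings are artefacts of region ordering, and neither supports a link to polygenic score. The bottom-decile rows and columns should be restored to atlas order, checked against the distance labels and any seed network, and then refitted and resimulated. Deliberately alphabetising the top-decile matrices would show how much of the difference the error reproduces. Fit quality is worth comparing only after that correction.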